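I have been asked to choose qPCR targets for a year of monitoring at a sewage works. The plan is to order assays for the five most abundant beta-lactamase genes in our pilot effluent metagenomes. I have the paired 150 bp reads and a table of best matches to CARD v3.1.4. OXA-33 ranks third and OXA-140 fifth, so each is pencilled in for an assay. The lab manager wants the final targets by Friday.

Before ordering, I need to know whether five labels mean five genes. In this release, OXA-33 and OXA-140 are shortened copies of OXA-4, identical to it over their lengths. Reads from one gene tie among these entries, and keeping one hit scatters them. I could be buying two assays for one target, with its rank understated too.

I will align the listed references against their whole families, checking length as well as identity, and merge each contained entry with its full-length allele. If several alleles contain it, all stay candidates. That points me to OXA-4, however few hits it has. Choosing OXA-1 because it is familiar would ignore the sequences.

Next I will assemble the pilot samples, compare complete predicted genes with full-length references, and map reads back to check the distinguishing positions. Then I can count each read once, divide by full gene length, and rank again, which may free a slot.

If assembly fails, Friday's list will say "OXA-1 family, most likely OXA-4, detected through OXA-33 and OXA-140."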